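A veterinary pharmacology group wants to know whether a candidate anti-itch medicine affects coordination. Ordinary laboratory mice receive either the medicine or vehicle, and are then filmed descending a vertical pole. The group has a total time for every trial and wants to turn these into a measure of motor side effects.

Count slides and falls before interpreting any time. Total time is T = starting delay + turning time + length/speed. Impairment can lengthen the first two terms, while poor braking may shrink the third, so T can move either way. Accordingly, BACHD Huntington's mice aged 2 to 12 months, and young N171-82Q mice, can descend faster than controls despite rotarod deficits. It follows that predictions must be specific to model, age and task, and that shorter times with more errors cannot clear this medicine. Evidence varies between laboratories, so pilot your setup and test both directions.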